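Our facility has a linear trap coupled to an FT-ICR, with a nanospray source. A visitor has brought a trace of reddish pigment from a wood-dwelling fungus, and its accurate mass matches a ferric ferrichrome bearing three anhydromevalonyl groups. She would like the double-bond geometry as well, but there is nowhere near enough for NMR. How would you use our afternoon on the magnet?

Take the iron out first. The ferric isomers break apart so similarly that extra resolving power is unlikely to help. Warm a portion with excess 8-hydroxyquinoline at 60 °C for 30 minutes, wash five times with chloroform, and desalt the aqueous layer.

Fragment the free ligand's [M+H]⁺ in the trap and measure the products in the ICR cell. A trans ligand readily ejects an internal hydroxyornithine, 130.074 Da, while holding on to its three acyl groups. A cis ligand mostly drops those groups, 112.052 Da at a time. Its small 130.063 Da loss is merely acyl plus water.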